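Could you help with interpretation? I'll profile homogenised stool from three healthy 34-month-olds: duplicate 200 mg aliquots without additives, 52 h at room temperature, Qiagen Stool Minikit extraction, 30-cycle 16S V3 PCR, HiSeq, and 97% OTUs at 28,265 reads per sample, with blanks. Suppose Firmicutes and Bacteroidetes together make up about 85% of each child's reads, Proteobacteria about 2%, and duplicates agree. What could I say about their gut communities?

You could say that all three children have stool communities dominated by Firmicutes and Bacteroidetes, with few Proteobacteria. That is the broadly adult-like pattern expected as children approach three years of age.

The 52 hours at room temperature deserve a moment's thought, because some bacteria can multiply while others decay. To create this pattern, though, storage would have to replace much of the original community. Stool already holds roughly 10^11 bacteria per gram, leaving little room for wholesale growth, and anaerobes killed by air generally retain enough DNA over two days for a short V3 amplicon. The likeliest organisms to bloom are Enterobacteriaceae, which are Proteobacteria. With that phylum at only 2%, any such bloom took a very small share, and it would have lowered your 85% figure. Individual genera may shift somewhat, but the broad picture stands.

Agreeing duplicates show that subsampling and processing were repeatable. With clean blanks, report about 85% Firmicutes plus Bacteroidetes and 2% Proteobacteria as relative read abundances for these three children.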